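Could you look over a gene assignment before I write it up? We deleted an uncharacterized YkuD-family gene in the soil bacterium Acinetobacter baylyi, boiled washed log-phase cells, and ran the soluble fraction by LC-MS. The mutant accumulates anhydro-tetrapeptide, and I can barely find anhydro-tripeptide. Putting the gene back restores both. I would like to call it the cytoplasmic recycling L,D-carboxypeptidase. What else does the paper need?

Hold off on the name. Those fragments are cut from the wall, where periplasmic L,D-transpeptidases generate tripeptide stems. Losing one could give your result, and it would complement equally well. Your scarce tripeptide actually points toward the wall, which can keep supplying it in a carboxypeptidase mutant.

Start by searching your existing runs for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. If cytoplasmic trimming has failed, Mpl will recycle untrimmed peptide, making the first abundant while the second falls.

Next, profile muramidase-digested sacculi from both strains. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase.

Then delete the importer gene ampG in both backgrounds and analyze cells and supernatant. The anhydro-tetrapeptide difference should disappear if your enzyme is cytoplasmic and persist if it acts before import.

Support the answer with signal-peptide prediction, an intact, functional fluorescent fusion, and a purified-protein assay beside a known carboxypeptidase. These expectations rest on one species, so look for agreement among the tests. For now, write that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.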